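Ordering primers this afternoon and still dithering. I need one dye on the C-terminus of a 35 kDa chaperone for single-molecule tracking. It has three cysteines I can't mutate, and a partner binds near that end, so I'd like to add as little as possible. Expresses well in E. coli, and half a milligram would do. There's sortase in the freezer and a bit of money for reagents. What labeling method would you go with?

I'd use sortase. It leaves your cysteines alone, gives one dye per chain and adds only about eight residues, including the dye peptide.

Order primers that add the five-residue recognition motif, one glycine and then a His tag, which leaves during labeling. If the native tail is flexible, skip the spacer unless its last five or so residues are mostly aspartate and glutamate. An acidic run there can slow ligation, so in that case put one glycine before the motif too. If the protein is folded right to the end, add two or three small, flexible residues. An extra reverse primer is cheap, so I'd get versions with and without a spacer today.

Buy a triglycine peptide carrying a photostable dye such as Cy3B or JF646. Start with 2 mg of chaperone at 50 µM, 250 to 500 µM peptide and 2 to 5 µM pentamutant sortase, in Tris-buffered saline at pH 7.5 with 10 mM calcium chloride. Allow about an hour at room temperature, or several hours with equimolar wild-type enzyme. An acidic tail with one glycine may need hours with either enzyme, so run a small time course first. Pass the reaction over nickel resin to remove unreacted protein and His-tagged sortase, then remove free dye by gel filtration.

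Compare partner binding with the untagged chaperone before tracking. If it suffers, switch to azidophenylalanine by amber suppression and a DBCO dye. That changes just one residue and lets you move the dye away from the interface, at the cost of lower expression and a control for background cysteine labeling.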